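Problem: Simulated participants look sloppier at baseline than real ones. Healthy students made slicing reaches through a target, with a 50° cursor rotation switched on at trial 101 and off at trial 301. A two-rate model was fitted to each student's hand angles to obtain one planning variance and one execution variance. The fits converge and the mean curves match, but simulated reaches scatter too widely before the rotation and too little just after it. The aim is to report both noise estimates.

The telling detail is that the missing scatter comes just when the fast state is largest. Planning noise in that state appears to scale with its magnitude. A constant-noise fit compensates by raising execution variance everywhere, including baseline, and can miss most fast planning variance.

**Fix:** Change the slow and fast planning covariance to diag(s², s² + κ²x_f²). Refit by Kalman likelihood, substituting the fast state's squared predicted mean plus its variance for x_f².

**Confirm:** Execution variance of σ² + λ²(previous error)² could also produce early scatter, so fit that with κ = 0. Compare all three models by AIC, but expect a clearer answer from the residuals. Remove each student's noise-free trajectory, compute lag-one autocovariance in roughly 21-trial windows, and average across students. Process each model's simulations the same way. Planning deviations linger and raise early autocovariance. Execution deviations get reversed and lower it, and their error-dependent model predicts a sharp washout variance peak. Do this check because support for scaling remains limited.

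**Report:** If scaling is favored, give the noise parameters and trial-averaged fast planning variance, which may include explicit re-aiming.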